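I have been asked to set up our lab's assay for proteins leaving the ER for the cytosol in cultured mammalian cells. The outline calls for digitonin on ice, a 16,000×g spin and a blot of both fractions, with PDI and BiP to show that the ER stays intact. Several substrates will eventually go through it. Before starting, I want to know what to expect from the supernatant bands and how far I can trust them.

I should expect each band to be a ceiling on the free protein I extract. Small membranes can stay suspended at that speed with cargo inside, and PDI and BiP can look perfect because they only report on membranes containing them. It won't be a ceiling on the whole cytosolic pool, as extraction may be incomplete.

Can I guess the excess? No. For endocytosed cholera toxin in HEK 293T cells, it ranges from apparently minor to the entire signal, depending on the form scored. I can't assume a size for our substrates, particularly any that travel little in vesicles.

So I need half an hour of ultracentrifuge time. I'll set aside some supernatant, give the rest 100,000×g for 30 minutes at 4°C, and blot equal cell equivalents of everything. I want Hsp90 left in solution, with ERGIC-53, PDI and BiP absent.

Each new substrate, line or trafficking treatment gets this once. Where substrate stays soluble as ERGIC-53 clears, I'll drop the extra spin. Where an appreciable share pellets, I'll keep it and score the cleared fraction.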